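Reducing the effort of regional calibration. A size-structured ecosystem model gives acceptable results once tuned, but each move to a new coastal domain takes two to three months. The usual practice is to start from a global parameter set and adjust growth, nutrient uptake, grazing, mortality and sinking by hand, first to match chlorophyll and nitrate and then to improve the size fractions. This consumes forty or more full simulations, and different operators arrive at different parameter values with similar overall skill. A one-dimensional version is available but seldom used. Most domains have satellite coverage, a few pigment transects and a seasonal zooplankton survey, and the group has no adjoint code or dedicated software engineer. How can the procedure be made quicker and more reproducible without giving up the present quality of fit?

Move most of the tuning into the one-dimensional version and automate it, keeping full simulations for confirmation.

1. Choose three to five columns spanning the domain's regimes, forced by one physically validated full run. Avoid sites dominated by advection, or prescribe their lateral nutrient supply.

2. Tune allometric coefficients and exponents instead of individual classes, starting from the most similar calibrated domain. Use Morris screening to select six to ten parameters.

3. Agree on one cost function covering log chlorophyll, nitrate, size fractions and zooplankton together, since fitting them in sequence builds in compensating errors. Weight by data type so satellite pixels cannot dominate, and penalise departures from prior values.

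4. Fit all columns jointly with an existing optimiser such as CMA-ES, allowing a few thousand evaluations and several starts. This needs only a script that writes parameters and reads output.

5. Run the best three to five distinct sets in the full model, judging them on a withheld year, and allow one further round.

If coastal diatoms routinely start out too scarce, check the grazing refuge before step 2. Giving every grazer the same low-prey refuge can overprotect small cells even when chlorophyll looks right. Try a feeding threshold of 0.012 V^0.27 mmol C/m³, with grazer volume V in µm³. The scaling is uncertain, so keep it only if it better matches your pigment transects and zooplankton survey.

Aim for about ten full simulations per domain. If column results transfer poorly, use a coarsened three-dimensional grid with a Gaussian process emulator instead.

The disagreement between operators suggests that the data cannot constrain every parameter, so retain several acceptable sets as an ensemble. Trial the procedure on an already tuned domain first, where the manual fit provides the benchmark.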